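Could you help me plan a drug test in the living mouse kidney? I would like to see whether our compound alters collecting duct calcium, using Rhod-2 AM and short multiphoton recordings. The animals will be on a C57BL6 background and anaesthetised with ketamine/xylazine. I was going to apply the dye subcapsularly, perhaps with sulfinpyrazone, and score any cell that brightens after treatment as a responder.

Change both the loading and the scoring. Subcapsular dye hardly labels collecting ducts, with or without sulfinpyrazone, and some properly loaded cells brighten about threefold with no drug present.

Exteriorise and steady the kidney. Dilute a DMSO stock of Rhod-2 AM to 10 µM and, using a pipette tip of about 2 µm, puncture a superficial tubule or nearby interstitium. Infuse at 5–10 nl/min for 15–20 minutes. Look for mixed, bulging cells downstream of a Y-shaped junction, and confirm that they contain dye and that flow continues. If they are dim, try allowing about 30 minutes for de-esterification before adding more.

Image bright cells at 860 nm for equal periods before and after treatment. Calculate background-subtracted nuclear F/F₀, with F₀ between peaks. Watch luminal diameter, since your compound could act through flow, and end with local ATP before calling any cell unresponsive.

Drop the responder percentage, which uneven loading makes unreliable. Base your conclusion on changes in peak size and frequency relative to vehicle, with each mouse as one replicate.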